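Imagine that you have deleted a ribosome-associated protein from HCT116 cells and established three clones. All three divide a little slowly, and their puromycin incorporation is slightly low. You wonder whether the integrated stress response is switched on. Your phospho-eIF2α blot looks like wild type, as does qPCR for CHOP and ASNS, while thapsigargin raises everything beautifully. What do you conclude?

Most people would declare the pathway off, but mild, persistent activation can escape every one of those assays. Your control only showed that they detect a big response. So ask whether ATF4 is being translated more. Put its two upstream open reading frames ahead of a red fluorescent protein, and express GFP from another copy of the same promoter. Measure each cell's red-to-green ratio by flow cytometry on four days. Call the pathway active when the clones consistently exceed wild type, and both the inhibitor ISRIB and gene re-expression reverse the rise.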